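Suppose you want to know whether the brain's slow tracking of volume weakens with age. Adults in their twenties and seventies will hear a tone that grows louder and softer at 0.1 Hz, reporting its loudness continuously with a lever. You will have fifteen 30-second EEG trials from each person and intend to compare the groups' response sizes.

**1. What produces the peaks in such recordings?**

Anything repeating with the sound can contribute. During rating, each rise evokes a brief frontal transient, which could leak into 0.1 Hz. Rating also adds weak responses at 0.2 and 0.3 Hz that outlast transient removal. An age difference in summed peaks could therefore be unrelated to slow tracking.

**2. What should be compared instead?**

Add matching lever-free trials and default to the filtered fundamental. In both conditions, compute trial − A + B. A is the trial's 0.5-second moving mean, and B is A after a 2-second median filter and a Gaussian 1 second wide at half maximum. Near Cz, average log power over trials to get L, then calculate L(0.1) − [L(0.067) + L(0.133)]/2. Use lever-free scores if rating alters this value, and list rating-dependent harmonics separately.

**3. What must precede a claim about aging?**

Test each group's scores against zero, since such a tone gives no consistent filtered fundamental, rated or not. If a response is present, compare the groups directly. If both are at chance, conclude that neither shows a reliable slow response to compare.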